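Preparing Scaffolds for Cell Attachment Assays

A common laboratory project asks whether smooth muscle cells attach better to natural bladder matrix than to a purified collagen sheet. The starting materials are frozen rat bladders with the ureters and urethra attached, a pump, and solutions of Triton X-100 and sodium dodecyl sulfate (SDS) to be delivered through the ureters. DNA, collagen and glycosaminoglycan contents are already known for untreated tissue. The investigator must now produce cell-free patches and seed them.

A hurried comparison can mistake processing damage for a property of bladder matrix. An organ left whole fills with detergent as it drains through the urethra. Although distension looks helpful, expect a thinner wall, loss of about half the collagen and most of the glycosaminoglycan, and two to three times the DNA left by free drainage.

Therefore, cut off the apex of the thawed bladder before perfusing it. Feed both ureters through 26-gauge needles at 3 ml/min, and widen the outlet whenever fluid collects. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and deionized water for 24 hours.

Before seeding, confirm that DAPI reveals no nuclear material, that thickness and matrix content are close to native, and that a scaffold extract is not cytotoxic. DNA above 50 ng/mg of dry tissue may call for nuclease treatment. These checks matter because support for the procedure is limited to rat bladders at a single flow rate.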